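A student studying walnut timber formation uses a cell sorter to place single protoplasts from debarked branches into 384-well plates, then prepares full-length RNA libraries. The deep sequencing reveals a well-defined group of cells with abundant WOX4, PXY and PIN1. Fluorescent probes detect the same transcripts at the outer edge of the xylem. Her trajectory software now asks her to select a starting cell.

**1. Which step matters most before she selects one?**

She must identify ray, vessel and fiber cells against whole transcriptomes of microdissected tissue. Sorting and deep sequencing cannot recover initials discarded with the bark. Her marker-rich group may thus be differentiating rays, and choosing it would reverse their development. The probes cannot settle this, because rays cross the outer xylem.

Ideally using the same internode, she should laser-cut fibers from transverse sections, visibly pitted vessels from tangential sections, and rays from tangential section centers only, avoiding edges where they overlap fibers. A workable amount per type is three replicates, each about 1.6 square millimeters of 16-micrometer cryosections. Rays take around six times as long.

**2. How does she get from references to a direction?**

She correlates each cell or cluster with the sequenced references and tallies genes upregulated in both cluster and reference, at adjusted P below 0.05 and twofold enrichment or more. Labels require agreement between the measures. Rays should show photosynthesis genes and moderate monolignol expression, vessels should show expansins, and fibers should show strong secondary-wall and monolignol programs. Scarce ANT and PEAR1 suggest that initials and phloem were removed.

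She then follows endpoint genes backward to separate ray and fusiform origins, remembering that their similar intermediates can look like one path. Meristem gene sets should be highest at the origins, with wall genes rising toward vessels and fibers. Expression across serial tangential sections should match that order. HD-ZIP III is only supporting evidence, since it does not mark early cells in every species.

**3. How far can she trust the outcome?**

The trajectories remain hypotheses without lineage tracing. Laboratories have also had varying results, so the poplar pattern may not extend to walnut. She should check her marker-rich group for photosynthesis transcripts and view her probes tangentially for signal along rays. If the evidence conflicts, she should leave identity and direction unassigned.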